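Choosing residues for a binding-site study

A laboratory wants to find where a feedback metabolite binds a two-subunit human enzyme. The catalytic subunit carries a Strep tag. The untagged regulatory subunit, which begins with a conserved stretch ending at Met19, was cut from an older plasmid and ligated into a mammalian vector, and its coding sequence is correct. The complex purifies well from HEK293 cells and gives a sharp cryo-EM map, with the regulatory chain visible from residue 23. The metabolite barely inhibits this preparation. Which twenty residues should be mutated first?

Most people would dismiss the unseen terminus as flexible and pick residues from pockets in the map. That assumes the terminus is in the sample. Bases carried over from the old plasmid may shift initiation to Met19, and the shortened subunit can become the main product. It can assemble, purify through its partner and give an excellent map while lacking its regulatory function. Every mutant would then be compared with an already defective reference.

Establish the reference before choosing mutations.

1. List the early in-frame methionines and allow 0.11 kDa per residue lost. Starting at Met19 removes 18 residues, or about 2 kDa.
2. Remove the inherited upstream bases. Use a different restriction site, or amplify with a forward primer containing only a clamp, the cloning site, a Kozak element and the start of the coding region.
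3. Keep the native second residue and add no N-terminal tag. Even the alanine often introduced to improve a Kozak element can impair regulation.
4. Make a control that deliberately begins at Met19. Sequence both constructs from the promoter through the downstream junction.
5. Run both purified complexes beside the original preparation on a gel that resolves 1–2 kDa. Intact subunit should form one band above the control. A doublet or a matching band suggests truncation, and the strongest band may be the wrong one. Settle doubts by mass spectrometry or N-terminal sequencing.
6. Measure specific activity and metabolite dose response for the catalytic subunit alone, the rebuilt complex and the shortened complex. If all three behave alike, investigate the construct before concluding that regulation is absent or collecting another map.

Steps 2 and 5 matter most. Evidence for this effect is limited, the initiation mechanism is inferred, and many leaders are harmless, but removal is cheap. Choose the twenty residues once the reference is shown to be intact, and keep the conserved terminus among the candidates.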